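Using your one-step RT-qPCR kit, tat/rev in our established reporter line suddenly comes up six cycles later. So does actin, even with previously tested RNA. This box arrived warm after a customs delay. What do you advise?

The likeliest cause is heat damage to the kit, particularly the reverse transcriptase. A matching shift in actin with previously tested RNA points away from your cells. Stop using this box and request a replacement, sending the lot number, shipping record and before-and-after curves.

- To confirm, run a fresh aliquot of good RNA with this box and an older or borrowed kit. If only this box is late, it's responsible.
- Without another kit, try previously tested cDNA or plasmid. A normal Cq implicates reverse transcription, provided your RNA is intact.
- If both kits are late, check RNA integrity, the RT program and threshold settings.

Keep samples at minus 80 °C and rerun affected plates. Normalizing to actin won't reliably correct a roughly 60-fold loss in sensitivity.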